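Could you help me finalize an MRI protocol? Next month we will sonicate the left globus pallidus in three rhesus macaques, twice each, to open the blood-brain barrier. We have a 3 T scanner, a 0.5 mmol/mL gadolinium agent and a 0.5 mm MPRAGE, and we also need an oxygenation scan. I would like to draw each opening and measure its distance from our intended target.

The main change I'd make is to add T1-SPACE (3D variable-flip-angle turbo spin echo) after contrast. Deep gray openings in macaques can be distinct on it when MPRAGE leaves you little to draw, though the reason is uncertain.

Finish anatomy and oxygenation first. Roughly 2.5 hours after sonication, give 0.2 mL/kg, which is 0.1 mmol/kg of your agent, and begin imaging at a fixed delay. Use TR 700 ms, TE 6.4 ms and 0.5 mm isotropic voxels over 128 × 128 × 96 mm.

Align the images to the anatomy and hand-trace along the beam. Exclude bright, slow veins by checking three planes and the right hemisphere.

The support is limited, visual and from the striatum, and other labs' results are mixed. For your first four sessions, therefore, alternate SPACE and MPRAGE in the first slot, with similar durations. Compare left-versus-right contrast-to-noise, blinded outlines and false right-sided foci, repeating at equal delays if order determines the winner. Measure from SPACE if it wins in either slot every time. Otherwise, keep MPRAGE with baseline subtraction.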